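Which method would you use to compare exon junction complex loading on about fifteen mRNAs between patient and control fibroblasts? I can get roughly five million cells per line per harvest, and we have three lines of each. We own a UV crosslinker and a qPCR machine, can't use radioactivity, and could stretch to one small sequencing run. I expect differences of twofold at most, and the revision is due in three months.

I would use native eIF4A3 RIP-qPCR. The assembled complex is very stable on RNA, whereas UV crosslinking is inefficient, making CLIP risky with your cell numbers and deadline.

Lyse five million cells in about 0.5 ml of buffer containing 150 mM NaCl, 0.5% NP-40, 2 mM magnesium chloride, and RNase and protease inhibitors. Save 5% input, bind for two hours at 4°C with 3 to 5 µg of IP-validated antibody on magnetic beads, wash four times and column-purify with DNase. Include IgG and blot for eIF4A3 recovery.

Compare percent input between groups, using each amplicon's IgG recovery as background. Spliced housekeeping mRNAs carry the complex too, and intronless ones can bind eIF4A3 weakly, so dividing by either could hide a general loading defect. Intronless binding may be negligible in your protocol, so include two or three such transcripts and treat them as negatives only if they are near IgG and unchanged by eIF4A3 knockdown in the pilot.

Process all six lines together, matched for passage and confluence, over three harvests. Average the harvests so that your sample size is three lines per group. Twofold changes should be detectable if the lines agree, but those below 1.5-fold probably won't be.

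Allow three weeks for a pilot and five for the experiment, banking pellets now. Because ribosomes remove the complex, repeat key targets after two hours in 100 µg/ml cycloheximide to help distinguish loading from removal.

If native recovery is erratic, try 0.1% formaldehyde for ten minutes. I would spend the sequencing run on input RNA to check for altered splicing, unless reviewers want binding positions, which would call for RNase footprinting RIP-seq.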